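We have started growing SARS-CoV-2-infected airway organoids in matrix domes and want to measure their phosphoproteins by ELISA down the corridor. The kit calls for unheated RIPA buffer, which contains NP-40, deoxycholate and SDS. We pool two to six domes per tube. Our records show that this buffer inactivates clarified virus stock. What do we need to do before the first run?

Test the buffer on infected organoids, six domes with their matrix in your smallest volume, before releasing any lysate. Clarified stock lacks the cellular material that might consume detergent or shield virus, so your records cannot answer this question.

The ingredient list cannot answer it either. With hantavirus-infected cells, unheated 1% SDS can fail where milder 0.5% NP-40 succeeds. That limited knowledge establishes nothing about mixtures, organoids or coronaviruses, so RIPA earns no credit for containing either detergent.

Lyse at least three pools for your shortest intended contact time. Wash out the buffer by diluting and ultrafiltering twice at 100 kDa, then incubate the retained fraction with susceptible cells for at least 7–9 days, preferably followed by passage. Examine the supernatant by immunostained plaque assay.

In parallel, process saline-treated infected organoids, and spike a little virus into processed uninfected lysate. Unless both produce growth, your negatives are uninterpretable. Growth from any treated pool rules the procedure out. Otherwise, ask your biosafety officer to approve it with six domes as the upper limit.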